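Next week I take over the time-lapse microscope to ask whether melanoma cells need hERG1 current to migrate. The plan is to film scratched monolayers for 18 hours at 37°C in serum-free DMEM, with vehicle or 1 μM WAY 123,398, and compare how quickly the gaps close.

People usually borrow the recording dose, but block in saline doesn't guarantee block in culture. This dose loses much of its effect after 15 minutes in warm Opti-MEM. That isn't established for DMEM, so I'll check.

I'll voltage-clamp hERG1-expressing cells and compare fresh drug in saline with drug kept in my cultures for 18 hours, each against its drug-free solution. If block persists, I'll film at 1 μM. Otherwise, I'll go up to a dose that still blocks, adding specificity controls. Until block is confirmed, normal gap closure counts as inconclusive.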